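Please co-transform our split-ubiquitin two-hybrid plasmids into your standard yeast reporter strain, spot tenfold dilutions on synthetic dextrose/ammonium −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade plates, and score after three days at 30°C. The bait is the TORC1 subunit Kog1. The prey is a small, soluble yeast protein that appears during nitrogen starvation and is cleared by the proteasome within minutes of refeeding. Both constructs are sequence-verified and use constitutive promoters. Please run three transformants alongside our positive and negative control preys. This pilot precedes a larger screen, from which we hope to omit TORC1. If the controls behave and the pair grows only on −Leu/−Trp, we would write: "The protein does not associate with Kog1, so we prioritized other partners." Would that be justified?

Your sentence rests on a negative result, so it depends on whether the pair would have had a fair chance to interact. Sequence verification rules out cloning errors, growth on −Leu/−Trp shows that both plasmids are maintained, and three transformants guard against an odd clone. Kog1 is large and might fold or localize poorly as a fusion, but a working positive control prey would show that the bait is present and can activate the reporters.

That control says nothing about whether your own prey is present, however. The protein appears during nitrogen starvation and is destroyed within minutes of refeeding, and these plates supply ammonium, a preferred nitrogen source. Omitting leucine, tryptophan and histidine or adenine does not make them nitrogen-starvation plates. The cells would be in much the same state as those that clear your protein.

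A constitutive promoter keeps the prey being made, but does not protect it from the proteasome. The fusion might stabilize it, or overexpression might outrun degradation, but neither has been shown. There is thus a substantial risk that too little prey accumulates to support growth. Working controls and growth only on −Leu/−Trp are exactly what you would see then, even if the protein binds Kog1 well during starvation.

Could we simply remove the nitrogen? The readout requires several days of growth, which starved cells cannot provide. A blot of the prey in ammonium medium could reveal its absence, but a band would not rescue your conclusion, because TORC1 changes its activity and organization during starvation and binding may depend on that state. Yet the dependence could just as well run the other way. TORC1 becomes active on refeeding, exactly when your protein is destroyed, so it might bind the protein and help mark it for removal. Starved cells could miss that encounter. What we need is a fed, dividing cell in which the prey survives, and partly inhibiting the proteasome offers that without drugging the bait complex.

That growth and sufficient inhibition can coexist had to be learned by trial. Agar containing 75 µM MG-132 and 0.5% DMSO, with 0.003% SDS to help the drug enter, can support a three-day assay in an ordinary reporter strain. Its track record is short, and success with your prey is not assured.

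I would run the pilot on all three media supplemented this way, with parallel plates containing DMSO and SDS alone. Your control preys will show whether the treatment impairs growth or raises background. Growth of the pair above the negative control would favour an association, while continued failure would be informative only if a blot showed that the prey had built up. Your sentence is not justified by ordinary plates, so retain TORC1 until we have this result.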